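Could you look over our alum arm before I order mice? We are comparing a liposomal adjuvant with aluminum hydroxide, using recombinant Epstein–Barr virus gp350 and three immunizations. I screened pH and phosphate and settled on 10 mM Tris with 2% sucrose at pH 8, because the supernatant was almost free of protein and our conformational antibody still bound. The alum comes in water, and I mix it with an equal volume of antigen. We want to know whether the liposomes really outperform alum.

The change that matters most is adding salt. Your screen never tested it, and low-salt alum can adsorb almost all of an antigen while immunizing poorly. Your liposomes could win simply because the benchmark is weak.

1. Calculate the final ionic strength from I = ½Σcz², with c the concentration and z the charge of each ion. Your Tris gives about 5 mM, sucrose adds nothing, and the alum stock halves that figure.

2. Make your lead candidate 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8. With equal volumes, the antigen solution needs 10 mM Tris, 4% sucrose and 280 mM NaCl. PBS is an alternative, although phosphate competes for the alum surface.

3. Repeat the adsorption and epitope assays in each final buffer, with an alum-free tube to reveal precipitation. Keep a candidate that binds 70–80%. Binding below about a fifth is a real warning.

4. Fix the mixing procedure and the time until injection. Record particle size or settling to confirm that batches match, without aiming for a particular size.

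5. Immunize with 0.1, 1 and 10 µg of gp350 at one aluminum dose. Select the formulation by antibody response across doses, ideally backed by a functional assay such as receptor blocking. If there is room for only one alum formulation, use Tris with NaCl.

6. Include gp350 alone to confirm that the alum helps, and compare it with the liposomes after every immunization. Adjuvants that look equal after two doses can separate after three.

Treat 140 mM as a starting point. Direct support comes from one other antigen in one mouse strain, and the salt effect was not fully separated from a change in Tris. To check it for gp350, add an arm identical to your lead candidate except for the NaCl.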